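A formulator would naturally assume that a more soluble, less crystalline drug preparation releases faster. Yet I read that drying the drug together with cellulose can improve both properties and still lose to simple dry mixing, probably because the drug gets trapped. What I take from this is that favourable starting conditions cannot vouch for the step that follows.

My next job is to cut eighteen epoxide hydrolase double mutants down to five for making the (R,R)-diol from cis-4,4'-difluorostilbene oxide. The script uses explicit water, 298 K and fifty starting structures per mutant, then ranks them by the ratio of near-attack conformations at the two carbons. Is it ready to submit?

A well-placed water is my version of good solubility, and reaching the transition state is the escape from cellulose. The likeness is only logical: my late obstacles are probably the aryl rings on both carbons, which must avoid clashes and align as water closes in. With diaryl epoxides, counts can miss the major enantiomer about half the time, and more starting structures won't help. I might discard my best mutant.

So I'll reject nothing on counts. I'll build 300–350-atom clusters, optimize both transition states with dispersion-corrected DFT, and require correct preferences for the parent and known reversed variants. Then I'll rank by the energy gap favouring (R,R), treating gaps within my calibration error as ties.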